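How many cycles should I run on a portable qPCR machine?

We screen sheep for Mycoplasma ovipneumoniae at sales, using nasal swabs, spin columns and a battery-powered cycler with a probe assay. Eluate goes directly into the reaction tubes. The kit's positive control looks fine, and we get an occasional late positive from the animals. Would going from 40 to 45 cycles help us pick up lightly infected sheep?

Try less template before adding cycles. Nasal extracts can carry inhibition through a column on any platform, and a blocked reaction may stay flat however long it runs. Your kit control contains none of that material.

Take a whole batch, flat traces included, and run each extract as it is and as one part in ten with nuclease-free water. Call a sheep positive if either tube amplifies specifically. The diluted tube should lag by about 3.3 cycles. If it lags much less, comes up earlier or is the only one to amplify, that points to inhibition. With strong inhibition, you may find several times more positives.

Pick your routine input by counting the animals caught only by each version. There is little evidence on the gain with probe mixes, so stay undiluted if the lag is normal and nothing new appears.

Also switch to nasopharyngeal swabs if you can. They collect more target and fewer contaminants. Nasal sampling may still miss most carriers after dilution, so a negative should never clear a sheep for a buyer.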